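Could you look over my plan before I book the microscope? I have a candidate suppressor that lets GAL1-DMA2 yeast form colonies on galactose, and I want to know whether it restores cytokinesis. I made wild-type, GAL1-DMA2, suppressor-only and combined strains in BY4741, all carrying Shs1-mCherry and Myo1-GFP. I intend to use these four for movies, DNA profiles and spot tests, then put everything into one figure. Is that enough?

Yes, those four strains are enough. Extra strains are needed when this experiment is done in W303, which makes a truncated Bud4. People repair the gene to see stable split septin rings, and the repair can change whether a suppressor restores division, so both alleles have to be tested. BY4741 derives from S288C and already makes full-length Bud4. You have nothing to repair, and your movies and other assays will describe the same cells. Go ahead as planned.

1. Grow all four strains in raffinose and arrest them in G1 with alpha factor. Add galactose 30 minutes before release.

2. Collect cytometry samples into the second cycle. A returning 1C peak indicates division, whereas accumulating 4C indicates that cells replicated again without separating.

3. Confirm that GAL1-DMA2 alone produces a defect under these conditions, since there must be a failure to rescue. Check the suppressor-only strain for defects of its own.

4. Film each strain about every two minutes. Classify septin collars as split, cleared or persistent, because a rescued cell may remove its septins without ever showing two rings.

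5. Score Myo1 constriction separately. In the wild type, expect it about four to five minutes after splitting. Follow cells that keep their collars to see whether they rebud, which distinguishes failed cytokinesis from mitotic arrest.

6. Spot serial dilutions on glucose and galactose. These plates measure proliferation over days, so rely on the time course for the timing of division.

7. Combine the readouts in your figure. If clearance, constriction, the 1C peak and growth all recover, report that the suppressor restores cytokinesis in BY4741. If rings constrict but 1C cells do not return, report partial rescue and look next at septation and cell separation.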